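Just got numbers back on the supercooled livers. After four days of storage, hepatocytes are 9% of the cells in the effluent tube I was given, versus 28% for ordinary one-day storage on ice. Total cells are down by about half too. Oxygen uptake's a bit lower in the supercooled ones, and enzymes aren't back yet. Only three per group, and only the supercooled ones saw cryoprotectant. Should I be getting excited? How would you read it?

I'd hold off for now, because my first suspicion is washout. Loading and removing cryoprotectant gives the supercooled livers extra flushes, so shed cells may have left before your tube was collected. Roughly sixfold fewer hepatocytes could mean real protection, but lysis would also lower the count. A first effluent can even rank injury backwards, since livers with severe cold injury yield their intact hepatocytes later, though that may not hold after supercooling. Slightly lower oxygen uptake says little with three per group.

Ask which fraction you received and whether the earlier washes were saved. Next time, count cells per gram and measure enzymes across every fraction, comparing groups on perfusate accumulated over the whole recirculation, and put ice-stored controls through the same loading and unloading.

High ALT and LDH with few cells would suggest severe injury, though low values could also reflect washing. If cumulative release stays low, and bile output and histology hold up after four days, then get excited.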